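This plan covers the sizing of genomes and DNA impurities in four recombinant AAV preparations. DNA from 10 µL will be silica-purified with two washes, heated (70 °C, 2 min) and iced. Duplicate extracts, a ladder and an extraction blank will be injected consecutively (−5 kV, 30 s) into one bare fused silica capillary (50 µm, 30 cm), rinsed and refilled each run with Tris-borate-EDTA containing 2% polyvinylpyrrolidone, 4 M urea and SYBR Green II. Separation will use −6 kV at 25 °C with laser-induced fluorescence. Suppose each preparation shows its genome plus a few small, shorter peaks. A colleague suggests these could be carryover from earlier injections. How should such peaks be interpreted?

I first want to know where old DNA could remain. A capillary of 50 µm by 30 cm holds about 0.6 µL, so a rinse of just a few microlitres replaces its contents several times. At 200 V/cm, I roughly estimate migration times of ten to twenty minutes, and anything slower is expelled with the old gel. Bare silica at this pH repels DNA, while the polyvinylpyrrolidone coating further discourages sticking.

Could the tip or electrode transfer enough? A generous 10 nL carried into roughly 20–50 µL of the next extract gives 0.02–0.05%. A 1% peak would need hundreds of nanolitres between similarly concentrated samples. Transfer would also mainly reproduce the previous sample's dominant species, meaning its genome or the ladder pattern, and should appear in an extraction blank run after a sample. A few exclusively shorter peaks fit that poorly.

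I also consider breakage during preparation, but two minutes at 70 °C causes very little, and random cleavage would give a smear.

With a clean blank and matching duplicate extracts, I would interpret the peaks as real shorter DNA species in the preparations, such as truncated genomes or plasmid or host fragments. I would report approximate sizes against the ladder and treat their areas as semiquantitative, since dye binding and electrokinetic loading can vary. Identifying their origin would take sequence information, but carryover is unlikely and the run plan can stand.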